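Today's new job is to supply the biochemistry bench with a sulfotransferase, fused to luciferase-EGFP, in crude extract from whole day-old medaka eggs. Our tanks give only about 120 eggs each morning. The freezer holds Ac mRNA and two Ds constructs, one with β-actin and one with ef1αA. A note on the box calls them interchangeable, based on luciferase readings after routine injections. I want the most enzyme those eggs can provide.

Ordinarily I would take either plasmid and aim for the cell, but that could waste about 70% of the attainable activity. The habit serves expression in the embryo, whereas my extract includes everything around it. The note presumably describes cytoplasmic injections. In yolk, ef1αA should climb about 3.5-fold while β-actin dips, leaving them roughly fivefold apart. Making capped mRNA wouldn't match that.

So I'll put ef1αA into the yolk of unaligned one-cell eggs, giving each 2–4 nL of 10 ng/µL plasmid with 100 ng/µL Ac mRNA. I should budget for about 80 survivors instead of 100, which still roughly triples the morning's yield.

They'll spend one day at 28°C. Then I'll crush the fluorescent ones, yolk and all, at 40 per 50 µL of buffer, and test the cleared extract alongside an uninjected blank.

I can't assume that a gain known from one reporter carries over. I'll initially try both plasmids at both sites and compare sulfotransferase activity per positive egg × survival fraction × positive fraction.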